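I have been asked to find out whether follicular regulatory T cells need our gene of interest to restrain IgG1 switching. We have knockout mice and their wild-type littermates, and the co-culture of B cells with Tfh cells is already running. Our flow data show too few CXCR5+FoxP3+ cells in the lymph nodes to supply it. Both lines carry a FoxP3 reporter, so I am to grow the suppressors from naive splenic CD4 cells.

The obvious route is to make Tregs with TGF-β and IL-2, then push CXCR5 with IL-6, IL-21 and anti-IL-2, but most of the resulting CXCR5+ cells would lack FoxP3. Poor suppression could then reflect my culture and tell me nothing about the gene.

What I need is one undisturbed culture. TGF-β induces both markers, and the cells' own IL-2 sustains FoxP3 while allowing CXCR5. I will neither add IL-2 nor neutralise it.

For each genotype, I will seed 4×10⁴ naive cells in 200 µL complete RPMI per flat-bottom 96-plate well, coated with anti-CD3 and anti-CD28 at 2 µg/mL each. TGF-β goes in immediately, starting at 5 ng/mL, with anti-IFN-γ and anti-IL-4 at 10 µg/mL each. I will sort on day 3.5.

Wild-type wells should be roughly 40% double-positive, although that expectation comes from one laboratory, so I will titrate in a pilot. Reporters can outlast FoxP3, so I will confirm the protein by intracellular staining. Only then will I add equal numbers from each genotype to the co-culture and compare IgG1 switching.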